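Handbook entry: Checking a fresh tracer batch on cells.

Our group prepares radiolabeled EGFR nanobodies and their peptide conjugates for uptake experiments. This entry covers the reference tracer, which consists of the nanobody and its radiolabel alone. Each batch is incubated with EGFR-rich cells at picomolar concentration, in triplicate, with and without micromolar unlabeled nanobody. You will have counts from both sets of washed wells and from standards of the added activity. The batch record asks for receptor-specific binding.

Counts in these wells come from tracer on the receptor plus tracer held elsewhere, and excess nanobody competes away the first part. When a tracer carries penetratin, the second part can be large and also partly blockable. The drop is then not even a safe lower bound on receptor binding, and the drop on receptor-negative cells must be measured and deducted.

The reference tracer has no cell-penetrating peptide to create that background, so ordinary subtraction applies.

1. Convert counts to a percentage of added activity per matched cell amount, so that batches can be compared.
2. Calculate specific binding as mean total minus mean blocked binding, because the blocked wells represent this tracer's background.
3. Combine the two standard errors in quadrature, because both means are uncertain.
4. Confirm that blocking is nearly complete, as expected of an unmodified nanobody. A high residual calls for checking the washes, the blocker and the batch.
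5. Enter the difference in the batch record. It needs no further correction.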